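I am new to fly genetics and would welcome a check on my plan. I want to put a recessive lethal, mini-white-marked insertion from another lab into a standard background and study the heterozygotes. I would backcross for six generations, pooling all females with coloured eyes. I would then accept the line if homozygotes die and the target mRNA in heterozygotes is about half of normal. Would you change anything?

Coloured eyes arise whenever a fly inherits a working mini-white, wherever it is inserted. If a chromosome carries two insertions, recombination in your females can separate them, and both kinds of offspring will be coloured. Pooling then gives a mixed line. The unwanted insertion can be the darker one, so choosing the reddest can lose your allele altogether. Both can be homozygous lethal, which defeats your first check. This is known from one stock, and its frequency elsewhere isn't established, so I would genotype any unverified line.

Cross carrier females to white-eyed males for six or more generations. Compare eyes at the same age and sex, and keep each shade as its own line. Don't favour the pale one either, since pigment depends on insertion site.

Then prepare DNA from single flies and run three reactions. The deciding one uses a primer in the transposon and a primer in the flanking gene. A transposon-internal reaction shows whether any insertion is present, and a genomic control shows that the DNA amplifies. Include the original stock and the recipient strain.

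If only some coloured flies give the junction product, first try rebuilding from single positive founders until the shade is uniform. If only the original stock gives it, start again from that stock. If even the original fails, check the primers and the stock's identity. Should your conclusion depend on there being just one insertion, try copy-number measurement or mapping, because a tightly linked or similarly coloured one can remain.

Measure mRNA and phenotypes against wild-type siblings, but drop your requirement for a halving. True heterozygotes can be down by only about a quarter. A second-insertion line can even exceed wild type, for reasons that are unknown, so don't use one as a neutral control.

For the cost of an extra line and a few PCRs, keep every shade until you have genotyped it, and go forward with the line that has the junction.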